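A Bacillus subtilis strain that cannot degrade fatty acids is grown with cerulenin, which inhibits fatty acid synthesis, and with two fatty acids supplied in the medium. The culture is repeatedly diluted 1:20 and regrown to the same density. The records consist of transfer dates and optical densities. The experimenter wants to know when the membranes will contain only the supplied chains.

A native chain is either inherited or newly made. Let f be the native fraction and D the dilution factor. After regrowth, 1/D of all chains are inherited. If the cells synthesize a fraction s of the remainder, then

f(next) = f/D + s(1 − 1/D).

With s = 0, n passages leave D^(-n), or 0.25% after two 1:20 transfers. That is the best case, requiring an immediate, complete block. With constant s, f approaches s instead of zero. Optical density reveals neither quantity, so f must be measured.

At every passage, analyze fatty acid methyl esters by GC/MS and track native species you did not supply. Also inoculate a culture containing cerulenin without fatty acids. Growth there means the block has failed, although no growth cannot prove that s is zero.

Budget five to eight passages for clearance and adaptation. That range rests on limited evidence in heavy-water minimal medium, and residual synthesis is an untested explanation for it. Stop when measured native chains fall below your tolerance, recheck the inhibitor if they plateau, and analyze the harvest too.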